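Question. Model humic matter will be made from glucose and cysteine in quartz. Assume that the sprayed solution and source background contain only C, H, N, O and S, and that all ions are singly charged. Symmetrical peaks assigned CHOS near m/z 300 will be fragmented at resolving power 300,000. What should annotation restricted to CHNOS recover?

Model answer. Multiple charging could distort the calculated losses, but every ion here carries one charge. A subtler issue is naming members of a mixture by position alone, since close neighbours blend and pass for the anticipated species. On blots, two similarly sized pieces of gasdermin D can likewise be measured together as the pore-forming one. In natural organic matter, CHOS peaks can harbour P, Cl or F ions, so losses containing those elements must be sought before formula filtering.

That error requires elements which the search omits, and this system has none. Isomers or very close CHNOS compositions may still overlap, but cannot conceal an extra element.

Annotation should therefore cover the mixture's full range of elements, probably showing H₂O, CO₂ and some sulfur-bearing losses. Assign and annotate with CHNOS as usual.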